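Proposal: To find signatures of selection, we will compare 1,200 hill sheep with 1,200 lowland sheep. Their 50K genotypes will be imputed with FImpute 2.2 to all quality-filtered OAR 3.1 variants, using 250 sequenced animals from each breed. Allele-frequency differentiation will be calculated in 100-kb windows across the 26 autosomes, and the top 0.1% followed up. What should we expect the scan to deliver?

Review: Many readers will fear that the reference favours one breed, but yours represents both equally. My concern is that you rank all windows together although the direct evidence beneath them varies greatly. Where rich variation is reconstructed from very few measurements, the result owes more to the method's guesses, and a search for extremes can select its mistakes.

For you, that means stretches crowded with sequence variants but short of array markers. They probably represent duplications, assembly errors or exceptional polymorphism. Wrong haplotypes there could exaggerate or flatten breed differences, and I can't say which. You might pursue a false sweep despite excellent average accuracy. You may also receive only 25 autosomes, because FImpute can abort a chromosome over a single such stretch.

With this version and assembly, the known offender is 70–74 Mb on chromosome 10. Remove it from the reference genotypes, target genotypes and map, then renumber the marker indices. The evidence is narrow, so also count your own variants and markers per megabase before building inputs, and flag departures from each chromosome's median. Should another chromosome stop, rerun without its most extreme block. Retain but flag the rest, including the major histocompatibility complex at about 25–28 Mb on chromosome 20. Finally, cross-validate within each breed, withhold selection claims where a megabase's correlation is below about 0.7, and show exclusions on the plot as untested.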